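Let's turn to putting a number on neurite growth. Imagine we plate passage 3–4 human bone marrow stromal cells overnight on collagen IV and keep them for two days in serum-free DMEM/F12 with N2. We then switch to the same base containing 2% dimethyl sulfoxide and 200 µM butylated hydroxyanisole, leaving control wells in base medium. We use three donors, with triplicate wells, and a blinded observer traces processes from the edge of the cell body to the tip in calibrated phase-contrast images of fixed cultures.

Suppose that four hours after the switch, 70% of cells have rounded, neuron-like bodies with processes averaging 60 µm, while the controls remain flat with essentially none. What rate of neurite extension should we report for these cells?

The tempting calculation is 60 µm over four hours, or 15 µm per hour. Real neurites can manage that, so the speed alone doesn't trouble me. But it assumes that each process began at zero length and that its tip moved outward, while the measurement runs from a cell body edge that can also move.

I'll compare the sizes. A spread marrow stromal cell is roughly 100 to 150 µm across, and a rounded body is roughly 15 to 25 µm. If a 140 µm cell contracts to 20 µm while its ends stay attached to the collagen, it leaves two strands of 60 µm each. Retraction could therefore supply the entire measured length without any tip advancing.

Then I compare the times. Neuronal differentiation needs new gene expression and generally takes days, whereas actin collapse takes minutes to hours. DMSO at 2%, roughly 280 mM, together with 200 µM butylated hydroxyanisole is a substantial chemical stress that disrupts the cytoskeleton and adhesion. Rounding in 70% of cells within four hours fits that much better. The flat controls don't distinguish the explanations, because their equally distant margins are still filled with cytoplasm and score as zero. Fixed images cannot show which end moved.

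I would report no extension rate, because these processes are most likely retraction fibres and true outgrowth is probably near zero. The supported statement is that 70% of cells rounded and bore processes averaging 60 µm at four hours. To measure growth, I'd image the same live cells before the switch and every few minutes afterwards, tracking tips against the substrate, with cytochalasin D as a retraction comparison. I expect the tips to stay at or inside the original outline while the body shrinks away from them.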